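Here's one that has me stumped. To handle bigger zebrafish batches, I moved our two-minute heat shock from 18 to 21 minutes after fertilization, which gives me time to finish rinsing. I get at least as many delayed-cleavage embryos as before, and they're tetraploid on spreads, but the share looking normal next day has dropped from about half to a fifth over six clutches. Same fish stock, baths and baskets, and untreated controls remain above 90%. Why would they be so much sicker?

You've probably moved the shock out of a brief window in which the embryos tolerate heat best. At 28 °C, the pronuclei finish fusing at about 18 minutes, and by 21 the first mitosis is starting and tolerance has fallen. Either shock blocks centrosome duplication while DNA replication continues, so the later one can produce just as many tetraploids while leaving them much less able to develop.

I'd go back to 18 minutes and change the workflow. Fertilize smaller lots about five minutes apart, each with its own timer, and put them into their baskets early so rinsing takes only a dip. You can finish cleaning after the shock. Don't leave stripped eggs waiting long, and squeeze females as you need them.

The other suspect is batch size. Crowded baskets heat and cool unevenly, and longer rinsing in cool water shifts the embryos' stage. Keep them in a single layer and use 28 °C water throughout.

To separate the two, split clutches between 18 and 21 minutes, each at the old and new loading, and count normal embryos next day among those that delayed. If 18 wins at both loads, it's timing. If small loads win at both times, use more baskets. Should 18 prove unworkable, try about 24 minutes, when tolerance may partly recover as metaphase approaches. That window is weaker and its timing can vary, so test it against 18 before adopting it.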